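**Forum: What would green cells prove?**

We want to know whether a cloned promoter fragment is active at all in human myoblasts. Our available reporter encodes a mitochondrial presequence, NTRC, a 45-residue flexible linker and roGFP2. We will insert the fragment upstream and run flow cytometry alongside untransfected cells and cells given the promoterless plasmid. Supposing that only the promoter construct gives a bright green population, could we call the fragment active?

**Best answer.** Autofluorescence is the usual objection, but your untransfected cells account for it.

What caught my eye was an address tag with no test of arrival. Proteins can be made in quantity and never delivered, which misleads anyone whose conclusion depends on their location. This fusion is a known example: with 45 linker residues it glows in the cytosol despite its presequence, and measuring inside mitochondria calls for the 30-residue version.

Your question, though, is only whether the fragment drives expression. Your reporter will probably be stranded, but a green molecule in the cytosol has been transcribed and translated just as surely as one in the matrix, and the cytometer collects light from the whole cell. So yes, that result would show activity in this plasmid assay. Keep the reporter as it is and compare against your promoterless control.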